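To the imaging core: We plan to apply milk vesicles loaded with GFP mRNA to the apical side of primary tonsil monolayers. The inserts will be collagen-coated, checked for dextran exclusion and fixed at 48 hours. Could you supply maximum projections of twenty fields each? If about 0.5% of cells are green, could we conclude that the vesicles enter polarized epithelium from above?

Thanks for the details. You would be inferring that a cell belongs to a layer because the two overlap in a picture. Whenever a measurement cannot tell resting on something from being part of it, loose material inflates the count. Biofilm researchers meet this in gently perfused chambers, where bacteria that have merely settled are scored as attached, making a badly adhering mutant look passable.

Your loose material could be unpolarized cells lying on the monolayer. They meet the dose first, may display receptors normally hidden underneath, and leave dextran exclusion untouched. We can't say whether your vesicles favour them, but they could supply the whole 0.5%, and you would claim an entry route that isn't there.

Please order stacks instead, at steps of 1 µm or less, from the membrane to above the highest cell. Stain nuclei, ZO-1 and E-cadherin, and mount with a spacer. We'll inspect each positive in XZ and YZ, tallying those sharing the junctional belt separately from those above it. Since epithelia can expel cells after entry, also send unexposed inserts, earlier time points and apical washes before dismissing the upper group. Positives within the belt are what would support your claim.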